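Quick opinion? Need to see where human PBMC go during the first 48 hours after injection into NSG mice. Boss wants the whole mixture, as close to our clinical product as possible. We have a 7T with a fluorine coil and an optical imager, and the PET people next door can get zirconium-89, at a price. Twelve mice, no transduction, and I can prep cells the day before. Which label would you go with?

I'd use zirconium-89 oxine. It labels the whole mixture, its 78-hour half-life suits your window, and PET gives quantitative whole-body distribution. Fluorine loads monocytes most heavily and may miss dispersed cells, so choose it only if your clinical product will carry it or you're injecting locally. Overnight fluorine labeling may also leave far fewer CD14 positive monocytes in your harvested mixture, so if you use it, check their recovery against mock-labeled cells. DiR is the budget fallback, mainly for comparing excised organs.

1. Do a practice labeling to check viability, subset proportions and 48-hour retention.
2. Prepare cells the day before, but label on injection day, for 15 to 30 minutes in protein-free buffer. Wash three times, aiming for roughly 10 to 20 kBq per million cells to limit radiation damage.
3. Inject five to ten million cells intravenously, after confirming that the scanner can handle such low activity.
4. Give ten mice labeled cells and two cell-free tracer. Scan at about 2, 24 and 48 hours, expecting lungs first, then liver and spleen.
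5. Gamma count organs at the end, and confirm human cells by CD45 staining. Released zirconium goes to bone and can mimic marrow homing, and dead cells still give signal.

Ask the PET group now whether they can supply the oxine complex, since zirconium usually arrives as oxalate and needs converting.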